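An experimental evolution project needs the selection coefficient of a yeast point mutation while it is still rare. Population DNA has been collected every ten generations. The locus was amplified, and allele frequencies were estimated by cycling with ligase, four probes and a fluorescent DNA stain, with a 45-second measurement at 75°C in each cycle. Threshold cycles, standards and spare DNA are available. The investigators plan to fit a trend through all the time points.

The selection coefficient depends on whether the earliest frequencies are real. Background ligation inflates low estimates, flattening the trajectory and making a beneficial mutation look weaker than it is.

The measurement hold is the first place to reduce that background. Ligase remains active there and appears to join transiently paired probes despite a temperature 5–10°C above their predicted melting points. Ten additional seconds can lift the detection and quantification limits about threefold while efficiency and linearity remain good. Support for that figure is limited, so establish the limits locally as follows.

1. Reduce the hold to the minimum that yields reliable fluorescence, perhaps 15–30 seconds. Start ligation at about 6 seconds at 54°C.
2. Use one probe melting at 65–67°C and one at 69–70°C on each strand. Their product should melt at least 10°C higher.
3. Amplify the spare DNA to plateau to equalise input. Apply exonuclease I and phosphatase, inactivate them by heating, dilute 100- to 400-fold and assemble the ligations cold.
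4. From a melt curve, select the highest measurement temperature that preserves the product duplex, then try one-degree adjustments.
5. Under each condition, assay standards and about 25 samples of the mutation-free ancestor. Fit Ct = a + b × log10(p), where p is allele frequency. From the ancestral mean m and standard deviation s, compute 10^((m − k × s − a)/b), with k = 3 for detection and k = 10 for quantification. Adopt the condition with the lowest limits.
6. Confirm with known genomic mixtures that estimated against true log frequency has a slope near one and an intercept near zero.
7. Reassay the time course and calculate p = 10^((Ct − a)/b), expressed as a fraction.

Finally, regress ln(p/(1 − p)) on generation over the period when frequencies exceed the quantification limit. For a haploid population under constant selection, the slope estimates the selection coefficient per generation.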